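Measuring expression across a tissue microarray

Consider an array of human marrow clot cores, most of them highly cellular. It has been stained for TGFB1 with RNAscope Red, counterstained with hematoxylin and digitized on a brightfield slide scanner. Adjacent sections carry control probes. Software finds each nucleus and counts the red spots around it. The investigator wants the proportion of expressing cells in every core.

A brightfield scan records the light left after both dyes have absorbed their share. Where small cells crowd together, hematoxylin removes so much light that a red spot adds little contrast. Software then finds large, strong expressers but can miss their neighbors.

The red product also fluoresces, so rescan the same array in a TRITC/Cy3 channel before labeling any cell negative. If the scanner lacks one, use a widefield fluorescence microscope. Align the scans, take cell outlines from brightfield and count fluorescent spots, leaving border spots unassigned. Treat diffuse glow or matching green signal as likely autofluorescence.

Scan the negative control identically, and set limits for spot intensity, size and number that exclude over 99% of its cells. A cell below those limits is "not detected" only if its core passes the positive control.

Evidence for this loss is qualitative and comes from mouse marrow, so measure it here. Within each cell class, divide the fluorescence-only positives by all fluorescence positives, then repeat with slightly different limits.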